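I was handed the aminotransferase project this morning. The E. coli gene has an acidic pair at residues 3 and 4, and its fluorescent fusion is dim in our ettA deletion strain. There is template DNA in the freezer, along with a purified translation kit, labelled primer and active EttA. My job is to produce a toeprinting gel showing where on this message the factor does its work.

I cannot count on a band for EttA to clear, since ribosomes may fall off at the pair and leave nothing to detect. I therefore need ATPase-deficient EttA-EQ2, which can capture them there despite also holding some at initiation. I will run buffer, active EttA and EQ2, with proteins at 5 µM, on both the native template and one with the pair changed to asparagine or glutamine. An internal EQ2 band that vanishes on the neutralised template would mark my candidate site, even if the buffer lane is blank there.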